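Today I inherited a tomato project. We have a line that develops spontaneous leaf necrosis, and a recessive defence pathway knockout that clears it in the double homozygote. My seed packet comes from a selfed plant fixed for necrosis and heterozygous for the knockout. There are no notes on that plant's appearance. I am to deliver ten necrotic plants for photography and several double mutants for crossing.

A selfed heterozygote produces offspring with zero, one or two knockout copies in a 1:2:1 ratio, so half my plants will belong to the class nobody has described. I cannot predict their leaves from the word "recessive". Arabidopsis sid2 carries that label, yet one copy prevents atips1 lesions. Tomato may differ, so I need to look.

I will identify heterozygotes by PCR and grow them with necrotic single mutants of equal age, under the same light and day length. I will also test the family's counts against 3:1 and 1:3.

Calling the three classes' necrosis frequencies a, b and c, my yield is p = a/4 + b/2 + c/4. Necrotic heterozygotes make that 0.75, and clean ones make it 0.25. Until I know, I will use 0.25. Requiring Np − 2√(Np(1−p)) ≥ 10 gives about 70 plants for roughly 97.5% confidence, plus spare seed for failed germination.

I will genotype both clean and necrotic plants before handing anything over. As few as a third of the clean ones may be double mutants.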